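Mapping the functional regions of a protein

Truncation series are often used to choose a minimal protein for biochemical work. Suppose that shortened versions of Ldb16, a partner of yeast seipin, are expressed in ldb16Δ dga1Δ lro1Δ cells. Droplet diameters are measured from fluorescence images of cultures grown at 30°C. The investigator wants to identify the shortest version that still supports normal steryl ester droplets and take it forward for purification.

Rescue can be judged only when the empty-vector strain differs clearly from the full-length control. At 30°C, yeast storing steryl esters alone form scant, small droplets, and even complete loss of seipin function changes little. An inactive fragment could therefore pass as functional and be purified in vain.

Score the series after 24 hours at 37°C instead. This raises steryl ester levels and droplet numbers enough to expose the defect.

1. Start triplicate cultures of every construct, both controls and the parent at OD600 0.1 in inositol-free synthetic medium containing 2% glucose.
2. Shake at 200 rpm and 37°C, keeping a parallel set at 30°C. Confirm viability and stationary phase at harvest.
3. Stain with 1 µg/mL BODIPY 493/503 and acquire whole-cell stacks.
4. Measure about 1,500 droplets per strain and compare distributions, looking for excesses at both extremes.

Select a fragment only if warming increases parental droplet number, the empty vector is distinctly abnormal, and the fragment restores the full-length pattern. A fragment that fails may simply be unstable when warm, so check its abundance before calling the missing region essential.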